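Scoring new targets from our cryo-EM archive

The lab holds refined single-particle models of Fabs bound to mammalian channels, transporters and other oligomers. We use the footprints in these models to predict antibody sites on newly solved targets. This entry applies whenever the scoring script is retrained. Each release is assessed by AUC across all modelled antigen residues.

1. Split the archive by homology and fit only on training folds, so that relatives cannot leak answers.

2. Call residues within 4 Å of a Fab epitope, and keep every other residue as background, however buried. This is the critical step. Our assessment rewards surface-versus-core composition, and an accessibility filter removes signal that a later exposure term cannot fully return.

3. Calculate L(a) = log[p_epitope(a)/p_background(a)]. Add pseudocounts to steady rare amino acids, and down-weight repeated sequences so that symmetric copies do not dominate.

4. Sum L within Cα radius k using weights 1 − 0.8d/k, where d is distance. Tune k over 4–28 Å, since the signal is regional. Use the whole oligomer without Fabs, so that subunit interfaces stay covered.

5. Blend in the negated side-chain half-sphere neighbour count with a tuned weight, because exposure adds a little independent information.

6. Average per-antigen AUCs within families, omitting other known epitopes from the negatives because they are real sites. Inspect strong false positives, which may lie under membrane or glycans.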